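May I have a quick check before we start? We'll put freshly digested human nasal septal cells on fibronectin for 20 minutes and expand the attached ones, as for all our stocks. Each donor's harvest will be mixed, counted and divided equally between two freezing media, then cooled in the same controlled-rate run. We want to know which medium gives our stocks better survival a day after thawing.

Unequal cooling is the usual trouble in such comparisons, but your shared run takes care of it.

Your first step does select on a trait that many cell types share, which can make a broad mixture pass for a purified minority. Around half of a septal digest can attach, and the cultured product can be much like unattached or unsorted cells in growth and stem cell markers, with no demonstrated edge over unsorted cells in matrix. This varies between labs, and you would need to check all three before claiming enrichment.

Your question, though, makes no such claim. Both media receive the same mixture, prepared exactly like the stocks you want to preserve, so its progenitor content cannot bias the comparison. Go ahead: freeze equal numbers per vial, thaw them identically, and compare viable recovery at 24 hours, paired within each donor.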